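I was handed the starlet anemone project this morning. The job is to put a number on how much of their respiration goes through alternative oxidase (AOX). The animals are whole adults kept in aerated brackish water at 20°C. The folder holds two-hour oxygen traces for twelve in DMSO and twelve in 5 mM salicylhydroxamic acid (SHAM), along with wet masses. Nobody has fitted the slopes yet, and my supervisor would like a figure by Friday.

I need fresh runs that include cyanide alone and cyanide plus SHAM alongside the existing treatments, with solvent, pH and timing matched. In resting anemones, this much SHAM can nearly triple oxygen use, so DMSO minus SHAM could give me a negative share. Cyanide alone can stimulate too. I'll plot rate(cyanide) − rate(cyanide + SHAM) and label it apparent AOX capacity, since it cannot tell me normal flux. Not every lab sees stimulation, so I'll check both single drugs against DMSO. If either raises the rate, Friday's figure gets no percentages.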